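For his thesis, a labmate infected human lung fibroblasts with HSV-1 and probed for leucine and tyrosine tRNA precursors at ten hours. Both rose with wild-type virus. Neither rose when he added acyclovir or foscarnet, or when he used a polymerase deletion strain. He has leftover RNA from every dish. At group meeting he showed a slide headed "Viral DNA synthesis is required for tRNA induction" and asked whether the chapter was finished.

We told him that the heading needed a different kind of control. His drugs and his deletion all restrict the virus to its incoming genomes, which can cut total viral RNA by an order of magnitude or more. A response to heavy viral expression could vanish under all three.

The key addition is an ICP4 mutant. It stalls before replication but overproduces immediate-early transcripts, so it can leave more viral RNA than a polymerase block does. We agreed on this plan.

1. Repeat all the conditions, including mock, alongside that mutant. Obtain a strain with no immediate-early expression to ask whether entry suffices, plus individual ICP0, ICP22 and ICP27 mutants to examine each regulator.

2. Record genome amplification, viral gene classes and tRNA for each dish. Keep scoring precursors separately, because the long-lived mature pool hides much of the change.

3. Sequence every condition, drugs included. Spike equal masses of total RNA before removing rRNA, having checked that rRNA is constant. Divide viral reads by spike-in reads and multiply by one million. Scaling by library size would mix in each strain's different host shutoff.

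4. Chart the processes completed against induction. If the ICP4 mutant induces, confirm flat genomes by qPCR and check the precursors with another assay. That one virus would overturn the heading. If all nonreplicating infections are negative, the heading may be right, but it stays confounded until some of them match the viral RNA of inducing infections.

5. Find transcripts that all inducers express above the polymerase deletion strain, and test available deletions against their parental viruses. Stop-codon mutants retain the RNA and overlapping noncoding transcripts, so they cannot answer this.

Should no candidate matter while induction tracks viral RNA, he can propose amount as a hypothesis, without claiming a threshold. Redundant products or a route peculiar to the mutant would remain possible, and replication might still contribute in ordinary infection.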